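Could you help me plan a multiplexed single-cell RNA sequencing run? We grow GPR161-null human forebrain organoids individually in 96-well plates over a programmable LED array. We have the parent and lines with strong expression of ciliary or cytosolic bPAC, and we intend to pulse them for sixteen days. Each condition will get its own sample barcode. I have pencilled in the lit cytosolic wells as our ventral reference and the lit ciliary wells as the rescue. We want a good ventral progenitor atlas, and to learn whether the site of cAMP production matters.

Make the parental mutant your ventral reference. Prolonged cAMP elevation dorsalises these organoids even when the cyclase is cytosolic. Your proposed reference could therefore yield few ventral cells, and comparing two rescued samples could make an effective treatment look inactive.

1. Allocate sequencing by cyclase activity. Take atlas cells from the parent, lit or dark. Expect similar or somewhat fewer ventral cells in dark bPAC(F198Y) lines, and the fewest in both lit bPAC lines.

2. Pilot continuous 500 nM forskolin against vehicle in the parent. If it restores dorsal identity, plan for cytosolic bPAC to do so too.

3. Use the F198Y variant, because wild-type bPAC partly rescues in darkness. Handle plates under 660 nm light, shield dark wells from neighbouring LEDs, and compare each dark line with its parent.

4. Begin with 100 ms pulses at 470 nm every two minutes, since 500 ms pulses can impair viability. Include lit parental wells to reveal effects of light alone.

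5. Stain siblings before barcoding. Score NKX2.1 and NKX2.2 separately from PAX6, as they need not change reciprocally. Add FOXA2 and GSX2, because this mutant can form hypothalamus-like tissue under a telencephalic protocol.

6. For each construct, calculate D = dark ventral fraction − lit ventral fraction. Estimate D(ciliary) − D(cytosolic) as a construct-by-light interaction with a confidence interval, using organoids or independent pools as replicates and accounting for batch. Ciliary rescue alone shows only sufficiency, and a non-significant interaction does not establish equal potency.

7. To seek specificity, step the light or expression down and measure cAMP in both compartments. Accept the cytosolic line as a negative control only at a dose and duration where you have shown that it behaves as one.

The direction of the effect rests on limited evidence, so let your sibling stains set the number of cells you load.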